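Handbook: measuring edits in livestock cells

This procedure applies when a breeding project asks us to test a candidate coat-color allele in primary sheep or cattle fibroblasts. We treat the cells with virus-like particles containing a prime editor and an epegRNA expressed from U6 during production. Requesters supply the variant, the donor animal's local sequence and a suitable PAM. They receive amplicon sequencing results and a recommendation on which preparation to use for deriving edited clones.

Every edited read traces back to an editor–guide complex that was packaged in a producer cell and acted before it decayed. Recipient cells make no replacements, and the guide is commonly in shortest supply. A low count can therefore reflect guide design even at an accessible locus.

1. **Fix spacer length at 20 nucleotides.** Copy the bases immediately 5′ of the PAM, whatever the first one is. Do not add the customary leading G. It probably weakens loading and can make particles about three to five times less effective at editing some loci.
2. **For a non-G start, also substitute G at position one.** This gives U6 its preferred start without lengthening the spacer. Neither option is always better.
3. **Inspect the whole cassette.** Vectors, oligo overhangs and design tools may add a G automatically, undoing step 1.
4. **Include silent changes near the edit when possible.** They help it survive mismatch repair.
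5. **Use one MS2 hairpin, in scaffold stem-loop 2, if packaging uses MS2 coat protein.** Further hairpins may lower activity.
6. **Prepare and concentrate candidates together with a 21-nucleotide control.** Support for the shorter spacer rests on a handful of sites in cultured cells, so each livestock locus needs its own check.
7. **Apply matched particle numbers over several doses, with replicates.** This separates guide quality from production yield.
8. **Sequence roughly three days later.** Divide indel-free reads bearing the correct edit by all aligned reads. Recommend the best preparation at subsaturating doses, where differences remain visible.
9. **If editing stays low, pretransfect guide and editor plasmids separately, one day before particles.** A response to the guide plasmid alone identifies guide supply as the bottleneck.
10. **Follow up by measuring guide per particle.** Use RT-qPCR primers that span the spacer and 3′ extension, and normalize by capsid ELISA so that concentration is not mistaken for loading.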